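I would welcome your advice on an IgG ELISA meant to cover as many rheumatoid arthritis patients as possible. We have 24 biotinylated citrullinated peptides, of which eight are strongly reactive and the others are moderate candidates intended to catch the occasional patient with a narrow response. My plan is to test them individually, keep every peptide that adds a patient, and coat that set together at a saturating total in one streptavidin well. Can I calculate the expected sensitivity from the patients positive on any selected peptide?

What catches my eye is that your moderate peptides will take coating space from the eight strong ones. A shared well usually gives less signal than a patient's best peptide alone, and some patients turn negative, so your calculation is likely to overstate sensitivity. My own suspicion is that antibodies less often get both arms onto matching peptides.

Start with the strong eight, in equal molar amounts totaling 25 pmol per well. Pooling has no uniform outcome across laboratories, so run that well beside the individual peptides on about 15 positive patients and a set of negative controls, keeping detection the same. Be sure to include low-titer patients and those who recognize one peptide. Set the pool's threshold afresh from the controls, matching the specificity of the separate panel, as it may come out higher. Then count the patients lost.

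A moderate peptide earns its place only by recovering more patients in the actual mixture than it costs. If coverage falls short, try a smaller, stronger set and stay with separate wells meanwhile. Take the best mixture to an independent patient group, and report the sensitivity you measure there.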